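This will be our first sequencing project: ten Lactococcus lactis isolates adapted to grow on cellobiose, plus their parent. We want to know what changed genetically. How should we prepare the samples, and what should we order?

Order Illumina whole-genome sequencing of all eleven strains, with 150 bp paired-end reads at about 100-fold coverage (roughly 250 to 300 Mb each). Add Nanopore reads and an annotated hybrid assembly for the parent, since your stock will differ from published references.

- Streak each isolate, grow one colony overnight in 5 mL of M17 with 0.5% cellobiose (glucose for the parent) at 30 °C without shaking, and freeze a stock from that same culture.
- Extract 1 to 2 mL with a genomic DNA kit's Gram-positive protocol, including 20 mg/mL lysozyme for 30 to 60 minutes at 37 °C and RNase A. Avoid vortexing the parent's DNA.
- Aim for at least 20 ng/µL in 50 µL by Qubit, with A260/280 near 1.8, but check the provider's requirements. Many will extract from pellets for you.

Ask for raw FASTQ files and run breseq against the parent assembly, including the parent's own reads to expose false calls. Genes hit in independently adapted isolates are your best candidates, particularly cellobiose transport genes such as celB and ptcABC, their promoters, and their regulators.

Check coverage and new junctions as well as SNPs, because IS movements, duplications and plasmid loss are common in Lactococcus. Save some DNA for long reads on any isolate that remains unexplained.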